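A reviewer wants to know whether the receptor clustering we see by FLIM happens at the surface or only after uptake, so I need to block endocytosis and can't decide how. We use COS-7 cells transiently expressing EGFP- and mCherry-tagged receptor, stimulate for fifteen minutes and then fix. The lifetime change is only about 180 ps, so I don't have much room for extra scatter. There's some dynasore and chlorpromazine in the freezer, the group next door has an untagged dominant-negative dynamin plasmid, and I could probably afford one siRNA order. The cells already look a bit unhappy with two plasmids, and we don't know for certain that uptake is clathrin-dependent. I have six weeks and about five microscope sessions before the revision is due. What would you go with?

I'd use dominant-negative dynamin, backed by a temperature block. It covers dynamin-dependent uptake with or without clathrin. So does dynasore, but its fluorescence can survive fixation and rinsing, shortening the apparent EGFP lifetime enough to swamp 180 ps. Donor-only controls can't reliably correct that, because the bias varies with cell brightness.

Keep total DNA constant to spare the cells, and identify expressing cells by failed uptake of far-red transferrin. Before booking FLIM time, confirm that receptor uptake is blocked too, using surface staining or labelled ligand with an acid wash. Add cells stimulated and fixed in the cold as an independent test. Clustering at 4 °C supports a surface event, although its absence is inconclusive because cold slows diffusion.

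Use one session as a pilot, three for independent replicates and one as a spare. Compare stimulated and unstimulated cells within each treatment, with donor-only controls and similar acceptor levels. Keep fixation and mounting identical, since either can shift lifetime by as much as your effect. Include a two-minute stimulation too, because clustering before appreciable uptake answers the reviewer without inhibitors.

If three plasmids are too much, try dynamin-2 siRNA matching the monkey sequence, or rely on the cold block and early time point. Chlorpromazine and clathrin siRNA both assume a route you haven't established.

Dynasore's interference may vary with dose and washing, so you could pilot it (80 µM, serum-free, 30 minutes before and throughout stimulation). Use it only if receptor uptake stops, mounted untransfected cells stay dark and donor-only lifetime matches vehicle. It also affects membrane cholesterol.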